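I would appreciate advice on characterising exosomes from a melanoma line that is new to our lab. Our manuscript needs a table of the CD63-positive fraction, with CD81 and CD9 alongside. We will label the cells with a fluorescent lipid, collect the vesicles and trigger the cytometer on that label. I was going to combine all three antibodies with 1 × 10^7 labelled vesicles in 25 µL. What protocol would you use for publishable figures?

A CD63-positive fraction can depend on the volume in which the vesicles meet the antibody. There is a melanoma line and antibody pairing for which, at your input, 25 µL gives a figure around fourfold below 100 µL, while CD81 and CD9 barely move. Extra antibody, from 10 to 20 µg/mL, fails to lift it significantly. If your line does likewise, you could wrongly describe its exosomes as CD63-poor.

1. Make your combined stain 100 µL, with anti-CD63 at 10 µg/mL, anti-CD81 at 5 µg/mL and anti-CD9 at 2.5 µg/mL. Allow 45 minutes at room temperature, and do any fixing afterwards.

2. To learn whether your line is affected, run the same preparation in 25 µL too, ideally with three tubes per volume. Keep those concentrations, the 1 × 10^7 input, the wash and the acquisition dilution unchanged, and gate against matched isotypes.

3. Report detectable positives among labelled vesicles, stating clone, concentration, input and volume.

Put the 100 µL values in your table, and shrink future combined stains only if all three markers agree across volumes.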